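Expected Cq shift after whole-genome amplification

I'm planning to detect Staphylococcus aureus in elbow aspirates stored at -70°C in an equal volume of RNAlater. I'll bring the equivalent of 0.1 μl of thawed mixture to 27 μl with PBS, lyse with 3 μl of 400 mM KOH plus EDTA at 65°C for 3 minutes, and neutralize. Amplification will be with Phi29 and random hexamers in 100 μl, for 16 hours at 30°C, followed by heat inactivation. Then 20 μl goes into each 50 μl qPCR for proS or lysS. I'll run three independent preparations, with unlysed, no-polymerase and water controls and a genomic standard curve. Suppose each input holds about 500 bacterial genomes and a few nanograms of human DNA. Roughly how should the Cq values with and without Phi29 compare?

Expect Cq values roughly 12 to 14 cycles lower with Phi29, for both proS and lysS.

Without polymerase, each qPCR receives one fifth of the preparation, or about 100 copies if lysis is complete. That typically gives a Cq of roughly 31 to 33, although your standard curve will set the actual value.

Phi29 reactions run to a plateau, roughly 20 to 40 µg in 100 µl, so the fold amplification depends on total input DNA. Your 500 bacterial genomes weigh only about 1.5 pg, which means the human DNA sets the gain. Going from about 3 ng to 30 µg is 10,000-fold, and the bacterial sequences should rise approximately in proportion. Each qPCR then receives around a million copies, giving a Cq near 18 to 20.

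The two genes may differ by a cycle or two because amplification is somewhat uneven. The product is also concentrated enough to dampen qPCR, so if the curves look flattened, dilute it tenfold and subtract 3.3 cycles before comparing.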